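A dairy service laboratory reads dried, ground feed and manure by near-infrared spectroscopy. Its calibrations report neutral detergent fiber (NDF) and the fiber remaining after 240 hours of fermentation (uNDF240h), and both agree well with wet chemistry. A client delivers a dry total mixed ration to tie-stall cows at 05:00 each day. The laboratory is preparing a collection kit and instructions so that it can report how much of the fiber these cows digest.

Over a whole day at steady intake, the uNDF240h eaten equals the uNDF240h excreted. Fecal dry matter divided by dry matter intake therefore equals diet uNDF240h divided by fecal uNDF240h. Multiplying by the fecal-to-diet NDF ratio gives the fraction of fiber that escapes, so on a dry matter basis:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].

That balance need not hold for one defecation. Digesta probably move unevenly with meals and rumination, and fecal uNDF240h swings proportionally more than NDF. The calculated value thus tends to be lowest 0–4 hours after feeding and near its highest at 12 hours. Even a perfect spectrometer passes this error along, because it is in the sample.

The kit should therefore specify 13:00, eight hours after delivery, on three days. Alternatively, it can request 17:00 and the following 05:00, with the results averaged so that high and low roughly cancel.

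These times rest on sparse evidence. Scan round-the-clock composites from several cows, and revise the instructions if the shortcut consistently reads above or below them.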